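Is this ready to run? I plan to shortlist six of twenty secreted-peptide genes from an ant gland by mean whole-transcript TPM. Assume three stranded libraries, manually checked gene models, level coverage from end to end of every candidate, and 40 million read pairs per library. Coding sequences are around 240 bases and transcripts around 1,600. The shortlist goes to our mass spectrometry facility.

Best answer: Yes. You are letting a whole stand in for a small part, which goes wrong when the remainder contributes out of proportion. With genes like yours, that happens when reads pile up in a long 3′ UTR while the coding sequence gets few. TPM can then promote a peptide that is barely made, and you would need to rank on coding coverage.

However, that requires uneven depth, and yours is level. Average depth across each transcript is therefore about the same as depth across its coding sequence, however long the UTR. The two rankings should broadly agree.

Calculate TPM in each library, average the three, and send the top six to the facility as the candidates with the most peptide-coding RNA.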